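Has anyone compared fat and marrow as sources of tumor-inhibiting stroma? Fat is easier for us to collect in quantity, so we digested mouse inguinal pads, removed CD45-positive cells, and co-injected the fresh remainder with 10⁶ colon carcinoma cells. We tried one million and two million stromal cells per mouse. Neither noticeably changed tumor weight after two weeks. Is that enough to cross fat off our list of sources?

It is not enough yet, because both doses sit where even marrow stroma can look inactive. With fresh marrow cells, inhibition can be obvious at a stromal-to-tumor ratio of 1:10, faint at 1:1, and missing at 2:1. Your two negatives leave the lower range unexplored.

Leave the isolation procedure and the 10⁶ carcinoma cells unchanged, and cut the stroma to 10⁵. Compare that primarily with tumor cells alone, running your two earlier doses alongside to see the trend. Allow roughly twelve mice per arm and keep your two-week endpoint. An extra arm with 3 × 10⁴ stromal cells is worthwhile if you have room.

Treat 1:10 as a starting guess. The marrow pattern rests on limited evidence, other groups get inconsistent results, and its cause is unsettled. You have also changed both tissue and tumor, and adipose stroma may even encourage growth, so only your own titration can answer this.

Should a dose work, repeat it with a new preparation and a matched number of control cells. Otherwise, say that fat stroma did not suppress this tumor over the range examined.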